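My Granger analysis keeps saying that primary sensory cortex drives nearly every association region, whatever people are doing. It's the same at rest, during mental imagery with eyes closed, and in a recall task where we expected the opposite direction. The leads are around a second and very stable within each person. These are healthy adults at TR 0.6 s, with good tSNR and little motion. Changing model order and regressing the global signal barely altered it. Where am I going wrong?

Most likely you're measuring regional differences in hemodynamic timing. Granger analysis asks which signal helps predict another's future, and sensory cortex tends to have a faster BOLD response, so it can appear to drive other regions whichever way the neural influence runs. A stable lead of about a second that ignores the task fits that well, since conduction between areas takes tens of milliseconds. Neither model order nor global signal regression, even with voxelwise shifts, removes such differences, because each network's own activity passes through the same local response.

The quickest check is to map each region's delay relative to the gray matter mean, using rapidtide on your resting data before global regression, and see whether the delay differences predict your Granger directions. In healthy cortex, that map probably reflects local response timing more than blood arrival, so it can serve as a rough correction: shift each region by its delay and rerun Granger. Evidence for that reading is mixed, and the reference contains some neural activity too, so check the map with a breath-hold scan in a few participants. If the same regions lead during breath-holding, the vascular explanation is strong, although those delays won't be exact corrections for neurally evoked responses.

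A secondary possibility is unequal signal quality, because a cleaner signal tends to look like the driver of a noisier one, even when tSNR is good overall. Add noise to the sensory signals until they match and see whether the asymmetry shrinks. Confirm slice-timing correction too, though at your TR it can't explain the whole lead.

With the existing data, I'd test changes in directed influence between conditions within each person, such as recall minus rest. Fixed vascular delays are common to both, so a shift toward top-down influence can be informative even if the net direction never flips. Match data lengths, remove the mean task-evoked response, and check that any change doesn't just follow signal amplitude.

For a specific hypothesis about a handful of regions, DCM is a better option because it estimates regional hemodynamics alongside coupling. Blind deconvolution with rsHRF is a useful sensitivity check, but can't reliably separate neural from vascular delay. If your conclusion depends on which region is active first, you'll need MEG or EEG.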